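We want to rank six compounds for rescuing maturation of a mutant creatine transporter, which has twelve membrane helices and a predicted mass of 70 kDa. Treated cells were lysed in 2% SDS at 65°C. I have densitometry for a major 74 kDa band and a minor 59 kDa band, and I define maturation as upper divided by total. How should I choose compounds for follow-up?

Validate that ratio first, because it may measure aggregation. Heated SDS lysis can push most of a multipass protein into a band resembling a glycoform, while the glycosylated monomer runs below prediction. Solubilize membranes overnight at 4°C with 1% dodecyl maltoside, clear them, and denature in reducing SDS buffer overnight without heat. Blot beside matching heated lysates. If 74 kDa gives way to 59 kDa, discard the current ratios. Then identify mature monomer in gentle extracts using Endo H, PNGase F and mock digests, and rank compounds on that species.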